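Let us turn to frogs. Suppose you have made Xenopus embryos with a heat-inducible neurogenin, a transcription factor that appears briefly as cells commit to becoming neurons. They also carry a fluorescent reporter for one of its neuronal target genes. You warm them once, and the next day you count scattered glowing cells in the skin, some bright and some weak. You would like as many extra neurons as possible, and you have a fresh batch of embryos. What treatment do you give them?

Most of us would warm them twice a day, assuming that extra doses can only help. The flaw is that a factor built to act briefly can destroy its own result when it keeps returning. In zebrafish muscle, Etv2 turns on a vascular reporter after one shock, yet four shocks half a day apart leave virtually no ectopic signal. That evidence is qualitative and concerns one factor, so for neurogenin you must check.

First, vary the age at a single warming to find when skin responds. Measure how quickly the factor clears and when the reporter appears. Then comes the decisive step: compare one, two and four pulses, with identical starting and scoring ages, alongside equally warmed siblings lacking the construct.

Look at the normal neurons as well, because lost signal there warns of toxicity or lost identity. Follow fading cells, stain for apoptosis, and confirm new neurons by lineage and function.

Finally, try sustained induction, with and without withdrawal, using a drug-controlled construct. Cultured human cells can convert during days of ETV2, so the best schedule depends on the system.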